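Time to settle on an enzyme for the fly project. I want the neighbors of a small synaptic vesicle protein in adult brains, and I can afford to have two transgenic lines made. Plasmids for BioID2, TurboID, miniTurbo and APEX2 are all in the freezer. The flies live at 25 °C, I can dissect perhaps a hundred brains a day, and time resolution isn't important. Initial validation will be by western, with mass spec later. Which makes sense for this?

I'd use TurboID. It labels well at 25 °C and works in adult fly brains with dietary biotin. BioID2 prefers warmer temperatures, while APEX2 requires treating freshly dissected tissue. MiniTurbo is the fallback if TurboID proves toxic, but it is less active and only 7 kDa smaller.

Make UAS lines for your fusion and a cytosolic TurboID control at the same attP site. Tag a cytoplasmic end, with a flexible linker and V5, and confirm synaptic localization.

Feed adults 100 µM biotin for three to five days, then blot about ten heads per lane. For mass spec, skip dissection by freezing, vortexing and sieving several hundred heads per replicate, in triplicate. Expect strong endogenous carboxylase bands in every lane, and look for an additional smear over driver-only flies.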